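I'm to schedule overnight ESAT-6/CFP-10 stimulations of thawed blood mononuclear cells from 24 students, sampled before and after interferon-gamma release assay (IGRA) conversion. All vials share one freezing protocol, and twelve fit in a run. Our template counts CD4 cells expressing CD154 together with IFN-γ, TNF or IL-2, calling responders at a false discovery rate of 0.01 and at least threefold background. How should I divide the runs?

Unequal freezing is the obvious worry, but the shared protocol answers that.

What makes me pause is inferring immune memory from an activation marker. When a marker is common without antigen, its noise and any non-specific induction can survive subtraction and pass for recognition. CD154 alone can make many IGRA-negative people look sensitised to tuberculosis. Nobody knows why, and labs' results are mixed, so it needs checking locally.

That overcount, however, requires cells bearing only CD154 to enter the tally. Ours must also make a cytokine, and each call must clear both significance and a fold rise. The planned before-and-after comparison already supplies the local check.

I'll book four runs of six students, keeping each student's two visits together, each with its own unstimulated well. The template stays as it is, calling responders on cytokine-positive cells.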